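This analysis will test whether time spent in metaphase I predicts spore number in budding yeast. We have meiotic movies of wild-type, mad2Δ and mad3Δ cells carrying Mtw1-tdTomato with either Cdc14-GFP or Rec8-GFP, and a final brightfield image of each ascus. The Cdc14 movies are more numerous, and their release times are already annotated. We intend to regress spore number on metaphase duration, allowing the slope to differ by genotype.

Durations will come from the Rec8 movies. Cdc14 release often precedes metaphase I kinetochore splitting in mad2Δ, as in mad1Δ but not mad3Δ, so using it would bias the predictor by genotype. Metaphase will run from splitting to the first frame of abrupt, sustained bulk Rec8 loss, disregarding the pericentromeric remnant. The interval from prophase exit, scored as kinetochore reclustering, to splitting will enter the model as a separate predictor. Deleting MAD2 lengthens that interval while shortening metaphase, so their sum could obscure an association with spore number.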